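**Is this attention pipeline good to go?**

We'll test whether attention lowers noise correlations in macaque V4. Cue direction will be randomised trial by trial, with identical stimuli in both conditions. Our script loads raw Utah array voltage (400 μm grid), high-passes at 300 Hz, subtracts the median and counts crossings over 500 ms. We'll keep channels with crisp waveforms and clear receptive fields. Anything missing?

**Best answer**

People will bring up slow drift, but random cueing stops it from favouring either condition. The gap is that you vet channels singly and then report a property of pairs. Two detectors can each be mostly right while making their mistakes at the same instants, because the same noise drives both. Those matched mistakes add covariance.

For you, the noise is residual background voltage, and it would push correlations upward. If attention raises real firing, it could also dilute the false events, giving you an apparent decorrelation for the wrong reason.

Good-looking spikes, a subtracted median and 400 μm of separation don't prevent this. How common it is across rigs isn't well known, so measure how often crossings fall within ±0.5 ms of a partner's. About 3% is chance at 30 spikes/s.

Then add spatial whitening between the median and the threshold. Make a provisional ZCA matrix and tag everything over 3σ in its output. Rebuild the matrix from the untagged stretches of the input, apply it throughout, and detect at about −6σ. Most channels should keep their rates while surplus coincidences fade. If rates fall, compare at matched rates, since lost spikes also lower correlations.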